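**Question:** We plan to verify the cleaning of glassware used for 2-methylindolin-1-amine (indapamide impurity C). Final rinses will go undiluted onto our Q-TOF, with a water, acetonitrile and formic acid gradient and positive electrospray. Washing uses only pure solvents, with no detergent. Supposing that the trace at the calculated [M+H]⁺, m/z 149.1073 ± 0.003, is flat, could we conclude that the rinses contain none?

**Best answer:** Ion suppression is the usual objection, but detergent-free solvent rinses offer little to cause it. I'd ask instead whether a fragile molecule will survive an energetic measurement unchanged. A step trusted to do one job can also alter its target, which is then counted as something else. In sequencing DNA repair fragments, for instance, amplification can yield falsely short reads, probably because the primer settles inside the fragment.

You are trusting electrospray only to add a proton, but this amine readily sheds two hydrogens, possibly in the source and possibly in solution. Those molecules fall outside your window, so dirty glassware could pass.

Impurity C can appear mainly as [M+H−2H]⁺. Extract 147.0917 ± 0.003, keeping 149.1073 as weak support. That preference rests on one instrument, so confirm it with a fresh standard and find your detection limit in spiked rinse. Match any peak to the standard's retention time, because the protonated degradant, 2-methylindol-1-amine, has the same formula. Report "below the detection limit" only when the confirmed ion is missing at that time.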